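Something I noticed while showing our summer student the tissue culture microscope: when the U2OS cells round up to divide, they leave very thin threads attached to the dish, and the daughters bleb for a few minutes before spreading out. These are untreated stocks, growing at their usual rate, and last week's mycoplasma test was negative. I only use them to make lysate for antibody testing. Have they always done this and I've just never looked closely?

Yes, they've always done it, and both things are normal. The threads are retraction fibres, thin actin-rich strands left attached to the old adhesion sites as the cell rounds up. They anchor it and help orient the spindle.

The blebs appear when the contracting cortex pushes out small patches of membrane during division, and they settle as the daughters spread. Dying cells also bleb, but they go on to shrink, fragment or float away.

With normal growth and a negative mycoplasma test, carry on making lysate as usual. Rounded cells are loosely attached, so if you ever test an antibody against a mitotic protein, wash gently, or tap them off and collect them for an enriched sample.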